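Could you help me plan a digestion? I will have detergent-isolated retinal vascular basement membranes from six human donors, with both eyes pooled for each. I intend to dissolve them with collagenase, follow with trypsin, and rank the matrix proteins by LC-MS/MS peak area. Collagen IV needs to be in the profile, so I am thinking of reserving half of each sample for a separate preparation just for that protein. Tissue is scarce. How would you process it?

Your peak areas will come from peptides that reach the instrument and are then recognized by the search. Collagenase cuts the triple helix into fragments that a tryptic search mostly misses, while sparing non-collagenous domains that yield searchable peptides. In these membranes, collagen IV nevertheless remains a leading component, provided you analyze the whole digest. Expect roughly an eighth to a fifth of matrix signal, though not necessarily first place. Whether that reflects intense NC1 peptides or simply great abundance is unresolved.

Start with one donor as a pilot.

1. Suspend the washed membranes from both eyes in 150 µL PBS. Add 50 µL collagenase (Sigma type VII, 1,000 U/mL) and incubate for 24 hours at 37°C.
2. Keep all the liquid. This matters most, because discarding the supernatant discards released collagen IV.
3. Reduce with 10 mM DTT for 1 hour at 37°C, then alkylate with 50 mM iodoacetamide for 15 minutes at room temperature.
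4. Add 1 µL sequencing-grade trypsin and leave overnight at 37°C. Confirm by centrifugation and microscopy that nothing insoluble remains.
5. Desalt the whole digest and inject 2 µg in triplicate.
6. Search with trypsin specificity. Divide each protein's area by the total for matrix proteins only, since cellular carryover varies, and add the collagen IV chains together.

Record the pilot's share and chain ratio. The α1 signal should be about twice α2, but that is not an established quality check, because equal losses would preserve it.

Describe your results as signal shares, which may understate collagen content. If you later need absolute amounts, use standards. For the profile you want, a second preparation would spend tissue on a protein you should already see well, so put each donor's entire sample into one digest.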